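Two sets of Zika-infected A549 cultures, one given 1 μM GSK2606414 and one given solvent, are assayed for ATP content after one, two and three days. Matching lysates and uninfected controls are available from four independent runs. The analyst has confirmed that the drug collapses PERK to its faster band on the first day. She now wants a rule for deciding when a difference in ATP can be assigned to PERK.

Each day's ATP difference reflects everything the drug has altered by then. Assigning it to PERK therefore requires evidence that PERK is blocked while the other sensors are undisturbed. Here, IRE1α tends to meet that condition at 24 hours but loses part of its phosphorylation at 48 and 72. The evidence is slim, so each day needs its own measurement.

Which measurement can reveal the loss? A signal must be present with solvent to fall with drug. ATF4 and spliced XBP1 are transient, whereas sensor phosphorylation persists. Hence she must blot PERK, phospho-IRE1α and total IRE1α daily.

Phospho-IRE1α intensity also scales with abundance, so define R = phosphorylated/total, examining totals separately. The fraction remaining is Q = R(drug)/R(solvent), making inhibition 100 × (1 − Q) percent. Logs turn these fold changes into differences, so she should test log Q against zero across runs.

Attribution is strongest when PERK's shift is absent and Q is near one, with ATF6 cleavage checked before calling that arm spared. Where Q falls, both sensors are affected. Titration is unlikely to separate them here, so attribution needs PERK depletion or a chemically distinct inhibitor.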